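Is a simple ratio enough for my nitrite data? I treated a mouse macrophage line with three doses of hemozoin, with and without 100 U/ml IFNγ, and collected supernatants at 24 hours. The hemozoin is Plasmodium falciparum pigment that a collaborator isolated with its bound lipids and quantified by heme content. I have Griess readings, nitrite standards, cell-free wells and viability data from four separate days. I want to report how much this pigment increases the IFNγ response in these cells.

Your pigment came from the parasite and still has its lipids, so you have measured the material you want to describe. The ordinary ratio is right.

Trouble arises when synthetic β-hematin is used as a substitute. Loosely controlled precipitation produces clumped nanocrystals, which can roughly triple IFNγ-induced nitric oxide in a mouse line where an equal mass of parasite-sized synthetic crystals doubles it. Limited evidence also suggests that natural pigment can be more active than acid-precipitated material. People using a substitute therefore need to check its size and compare it with the real thing. Your experiment involves no substitute, so you can go straight to the analysis.

1. Inspect the cell-free wells for absorbance from carried-over pigment, and subtract the appropriate background. If the samples contained visible particles, repeat the readings on centrifuged supernatant.
2. Convert absorbance to nitrite using each day's standard curve, making sure that the samples fall within its range.
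3. Confirm that viability is comparable across treatments, since cell loss can flatten the top of a dose response.
4. Compare pigment-only wells with untreated wells, and report that control separately. Check also that IFNγ alone gives a signal clearly above background, because it is your denominator.
5. Average the technical replicates. For each dose on each day, divide nitrite with pigment plus IFNγ by nitrite with IFNγ alone.
6. Treat the four days as your independent replicates. Calculate the mean and confidence interval of the log ratios, then transform them back to fold changes.

Plot those fold changes against heme dose, and give the absolute nitrite concentrations too. In your methods, name the cell line and say how the pigment was isolated. You can then state the result as the enhancement produced by this natural pigment preparation in your cells, with no adjustment for crystal size.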